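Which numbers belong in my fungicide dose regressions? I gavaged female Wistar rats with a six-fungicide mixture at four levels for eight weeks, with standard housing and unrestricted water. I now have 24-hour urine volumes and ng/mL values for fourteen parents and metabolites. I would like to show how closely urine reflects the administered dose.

Begin with ng/mL. Switching to ng/day can weaken most of those regressions, probably because your protocol already limits dilution differences while volume adds measurement error. Even polar metabolites may lose R² or gain only a few hundredths, so don't presume dilution drives their spread.

Support for this is limited, so verify it for each analyte. Regress log concentration on log volume with dose group as a factor. Multiply by volume only if the slope falls below −0.5 and a within-group bootstrap shows convincingly higher R². Excretion fractions always require amounts.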